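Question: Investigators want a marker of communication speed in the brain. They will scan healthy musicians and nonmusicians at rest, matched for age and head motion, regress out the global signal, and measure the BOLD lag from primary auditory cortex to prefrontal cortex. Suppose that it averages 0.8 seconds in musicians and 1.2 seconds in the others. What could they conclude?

Model answer: A group difference in motion would ordinarily be the first concern, but the groups are matched for it.

The deeper difficulty is that the start and finish are timed by different devices. Any difference in how promptly those devices register an event is added to the interval, even when the true interval is zero. Two groups can then differ solely in their devices.

The devices here are the vessels of the two regions. Primary cortex tends to respond sooner than association cortex, plausibly because its arterioles and capillaries are denser. The lag would thus probably overstate communication time, and a smaller vascular mismatch in musicians could be advertised as faster signaling. Crediting faster blood transport would be equally unsupported.

They could conclude that BOLD timing differs between the groups, with lags most likely reflecting regional differences in hemodynamic response timing. Synchronous input can create similar lags, and network signals can carry them as well, so the global regression offers no guarantee.

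This account has mixed support across laboratories, and its direct evidence comes from visual cortex, so they should test it. With extensive resting data, they should map lags within independently extracted networks and correlate each centered map with the global lag map made before regression. Agreement would favor delays tied to location. They should then correct each person's lags using that person's global map, and treat any surviving group difference as only a candidate neural effect.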